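Mouse cerebellar neurons keep changing electrically for two weeks in culture. Record earlier, and silencing the channel-associated protein DPP6 can seem to do little, even against controls of equal age, probably because the effect grows as the cells mature.

Likewise, mouse marrow cultures yield dendritic cells within a week from one kind of progenitor. Another kind looks barren then and peaks in the third week, probably because it passes through several intermediate stages. Both are underrated when judged early.

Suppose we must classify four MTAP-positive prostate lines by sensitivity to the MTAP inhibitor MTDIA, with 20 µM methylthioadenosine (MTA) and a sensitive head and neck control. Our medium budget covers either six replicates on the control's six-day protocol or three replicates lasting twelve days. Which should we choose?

The first option lets a quick responder time everyone else, which turns lateness into apparent inability. The control is our early progenitor, and the prostate lines may be late ones, so we could discard sensitive lines with excellent precision.

Choose twelve days. Prostate lines flat at day 6 can reach nanomolar IC50s by day 12, possibly because extra MTAP protects them initially.

1. Dose from 1 nM upward, with matching MTA-only controls.
2. Renew medium, inhibitor and MTA every 48 hours.
3. Count viable cells and replate on days 4, 8 and 12, continuing if the IC50 is still falling.
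4. Exclude only lines that stay flat throughout.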